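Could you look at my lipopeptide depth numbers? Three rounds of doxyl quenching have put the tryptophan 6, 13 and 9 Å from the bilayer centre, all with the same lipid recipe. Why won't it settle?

My best bet is variation in actual spin-label content. Parallax depth depends on the ratio of two similar intensities, so modest loading errors can move it by several ångströms. Unequal peptide additions, incomplete binding and vesicle scatter come next.

Compare the raw F/F₀ values across rounds. If one probe wanders, suspect its stock or loading. If they move together, check binding and the unlabelled reference.

Next time, check spin content by EPR and lipid by phosphate assay, then prepare all vesicles side by side in triplicate. Use one peptide stock, saturating lipid and matched blanks.

If it still wanders, add a third label depth and use distribution analysis, since Trp may occupy a broad range. Meanwhile, report about 9 ± 4 Å (SD, n = 3).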